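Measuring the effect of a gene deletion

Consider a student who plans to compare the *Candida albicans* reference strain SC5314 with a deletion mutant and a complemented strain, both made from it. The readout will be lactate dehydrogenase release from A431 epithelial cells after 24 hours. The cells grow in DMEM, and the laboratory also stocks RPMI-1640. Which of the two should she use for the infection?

Medium becomes a concern with clinical vaginal isolates, which can filament poorly in shaken, serum-free DMEM while SC5314 forms hyphae. Such isolates might look harmless beside a working positive control.

Here, every strain is SC5314 or its own derivative. The parent filaments in DMEM, and any loss of damage relative to that parent is what the student wants to measure. She should stay with serum-free DMEM, infect with all three strains at the same dose, include uninfected and full-lysis wells, and compare their release at 24 hours.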